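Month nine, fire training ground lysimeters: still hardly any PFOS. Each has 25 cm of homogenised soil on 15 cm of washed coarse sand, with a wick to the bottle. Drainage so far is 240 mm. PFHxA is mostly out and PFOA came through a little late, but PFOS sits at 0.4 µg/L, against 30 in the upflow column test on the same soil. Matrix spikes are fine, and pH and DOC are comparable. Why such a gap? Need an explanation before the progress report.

The likeliest explanation is retention at air-water interfaces in the drained sand and soil, which your saturated upflow column largely lacks. PFOS is more surface active than PFOA or PFHxA, matching your breakthrough order. Each centimetre of drained sand can delay PFOS by roughly 65 mm of drainage, so your bed alone could need about 1,000 mm, though that could be out severalfold.

Also, 240 mm is only about two to three water-filled pore volumes, or roughly 0.7 L/kg of soil. Compare the column at that ratio, since it probably received much more water.

To check, core one lysimeter and analyse the soil and sand in slices, pore water included, plus a piece of wick to exclude sorption there. PFOS accumulating in sand that sorbs little in a saturated batch test would support interfacial retention. Count it as leached from the soil.

For the report, describe the results as consistent with delayed unsaturated transport, and note that the leachate probably understates what the soil releases and concentrations may still rise. Run longer and model the sand's retention, and next time omit the bed or size it against expected drainage.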